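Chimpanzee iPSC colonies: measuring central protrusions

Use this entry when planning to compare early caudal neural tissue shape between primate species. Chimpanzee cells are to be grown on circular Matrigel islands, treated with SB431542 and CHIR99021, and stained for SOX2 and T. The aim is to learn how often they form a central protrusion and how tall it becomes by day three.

1. Plan to induce before the islands are covered. Aggregate-seeded human H9 cells on 350-µm islands mostly form domes if induced when full. The same timing is the best bet for chimpanzee cells, but check it, or a density effect could pass for a species difference.
2. Seed aggregates on 350-µm islands. In human cultures, diameters of 500–700 µm give wide doughnuts.
3. Divide one suspension so that wells reach about 50%, 70%, 90% and complete coverage, and induce them simultaneously. This separates coverage from time in culture.
4. Give neural induction medium with 10 µM SB431542 and 3 µM CHIR99021 for three days, replacing it daily, to match the human regimen.
5. Classify colonies from confocal side views. A local elevation on a flat base is a protrusion, and a colony-wide bulge is a dome. Log markers separately, because H9 domes usually retain central SOX2 and peripheral T.
6. Take the highest coverage that dependably yields protrusions as the first setting to try in the species comparison.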